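In OXA-48-like-producing Enterobacterales, colonies inside a meropenem disk zone can be invisible at 20 hours and appear by 40, even when the diameter is in the susceptible range. A heteroresistance screen that ends overnight scores these isolates as negative.

This growth depends on avibactam-sensitive beta-lactamase activity. The colonies may be a rare resistant subpopulation, or ordinary survivors that regrow once the enzyme has depleted nearby drug. Either way, a clear zone shows only that nothing is visible yet.

Reincubation reveals these colonies at the cost of another day:

1. Use Mueller–Hinton agar at 37 °C with a 10 µg meropenem disk. Run a susceptible control strain. A workable additional control is a disk containing 10 µg meropenem plus 5 µg avibactam.
2. Measure diameters at the standard time, and photograph the zones at 20 hours. Score clear zones as undetermined.
3. Reincubate the same plates, including controls, and reread at 40 hours in total.
4. Score in-zone colonies as presumptively positive, recording when they appeared. A zone that stays clear is screen-negative, which excludes neither heteroresistance nor carbapenemase production.

Repeat the run if the susceptible control grows inside its zone. Clear control zones argue against spontaneous drug decay alone, but do not exclude drug destruction by the isolate. With other carbapenemases, the combination zone can contain colonies too.

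If your conclusion depends on true heteroresistance, confirm the colonies' species and promptly compare their minimum inhibitory concentrations with the parent's. Clearly higher values support heteroresistance. Unchanged values suggest drug depletion or unstable resistance, so report only late growth until population analysis profiling is done.

The delay can occur in Klebsiella pneumoniae producing OXA-48 or OXA-181 and, on thinner evidence, in Escherichia coli and with ertapenem disks. How often it happens and whether 40 hours is always enough aren't established, and another enzyme family or agar might change the timing. With similar isolates, keep clear plates to 40 hours by default. If nothing new appears across a representative set, overnight reading is reasonable for those strains and materials.

The standard reading remains right for susceptibility categories, because breakpoints are calibrated to it. An isolate with no zone is already resistant, and a pure culture with obvious in-zone colonies overnight is already screen-positive, so neither needs reincubation. Report routine susceptibility and carbapenemase results without delay, but for a known or suspected OXA-48-like producer, hold a clear plate to 40 hours before calling the heteroresistance screen negative.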